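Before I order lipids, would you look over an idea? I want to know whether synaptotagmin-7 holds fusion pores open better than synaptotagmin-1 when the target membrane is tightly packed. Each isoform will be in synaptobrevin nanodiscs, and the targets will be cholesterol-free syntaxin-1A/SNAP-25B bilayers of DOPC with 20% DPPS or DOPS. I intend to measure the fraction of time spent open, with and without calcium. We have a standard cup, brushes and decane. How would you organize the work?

Make both membranes from aqueous suspensions. Ordinary painting needs a decane solution, and DPPS does not dissolve in decane. That knowledge comes from working with the lipid rather than measuring its solubility, but you should plan around it.

Above all, do not fall back on DOPS alone. In cholesterol-free membranes, DPPS largely prevents synaptotagmin-1 from penetrating and from stabilizing pores in response to calcium, while DOPS supports both activities. Synaptotagmin-7 works with either, so the substitution would hide the difference you are looking for.

The following preparation works with your lipids and t-SNAREs.

1. Suspend 80:20 DOPC/DPPS in pure water at 30 mM. Make a matching suspension of DOPC/DOPS.
2. Combine 5 µl of suspension with 1 µl of t-SNARE liposomes, at about 400 µM lipid and 400 nM protein. You will not need to deliver t-SNAREs later.
3. Pipette this over the aperture, lay the cup horizontally in a vacuum desiccator and dry for 60 minutes.
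4. Mount it immediately and fill the trans chamber with 25 mM HEPES, 10 mM KCl, pH 7.4.
5. Press firmly on top of the cup so that buffer pushes through and unplugs the aperture.
6. Fill the cis chamber with 25 mM HEPES, 100 mM KCl, and reseal the aperture with a fine brush dipped in plain decane.
7. When the bilayer has formed, exchange the cis buffer and add nanodiscs. Record in 0.5 mM BAPTA or 0.5 mM free calcium.

Report 80:20 as the starting ratio, since decane may take up DOPC preferentially and leave the bilayer with less DPPS than intended.

Order all three lipids, and run both isoforms on both mixtures in both calcium conditions. Take every DOPS control through the same seven steps, so that a difference in preparation cannot pass for an effect of packing.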